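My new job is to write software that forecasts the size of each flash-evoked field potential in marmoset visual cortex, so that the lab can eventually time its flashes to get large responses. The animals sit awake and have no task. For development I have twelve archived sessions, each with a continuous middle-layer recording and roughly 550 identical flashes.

I will use onset level and a synchronization ratio, but I should not hard-code the usual 1–5 Hz numerator. It comes from anesthesia, waking states also differ at higher frequencies, and no model can restore discarded information.

For each session I will divide candidate bands' prestimulus power by 1–50 Hz power, trying several lower bounds from 1 Hz and upper bounds from 5 to 45 Hz. Cross-validation within the training trials will pick the winner. Wide bands help in awake mouse barrel cortex, but marmosets may differ, so I will compare against 1–5 Hz on a reserved 30%.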